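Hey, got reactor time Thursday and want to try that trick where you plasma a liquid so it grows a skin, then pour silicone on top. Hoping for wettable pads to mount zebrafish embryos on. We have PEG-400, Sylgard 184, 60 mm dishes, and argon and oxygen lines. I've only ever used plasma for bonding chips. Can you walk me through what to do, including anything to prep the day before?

Keep the PEG only about 20 to 30 μm deep. Above roughly 50 μm you're likely to peel off bare silicone, probably because the skin's wrinkles need to rest on the dish floor to carry the pour.

I'd use argon at low power and treat Thursday as an exposure trial. Argon favours crosslinking the PEG into a skin, while oxygen tends to etch it. These settings are starting points, since reactors differ.

1. On Wednesday, confirm that the reactor owner allows liquids. Dry about 10 mL of PEG-400 under vacuum overnight, because absorbed water makes it spit, then cap it. Test cure a little Sylgard too.

2. On Thursday, give four dishes about a minute of oxygen plasma so the PEG spreads, and weigh them. Cover each base with 2 mL, then drain under vacuum for an hour, facing downward at about 35° over a tray. Wipe the walls and reweigh, aiming for 50 to 75 mg left. Drain longer if needed.

3. Set one aside as an untreated control. For each of the others, pump down slowly and wait for bubbling to stop.

4. Run argon at roughly 0.2 to 0.5 mbar and 20 to 30 W, trying 2, 5 and 15 minutes. Look for a matte film, which may be patchy with these gases. If there's none, recheck the depth, then go longer. If it yellows or the dish warps, reduce the power.

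5. Meanwhile, mix Sylgard at 10:1 and degas it in the cup. About 6 g per dish gives pads 2 to 3 mm thick.

6. Pour promptly and gently near the wall, from just above the surface. Don't degas again, as bubbles can tear the skin.

7. Leave the dishes level overnight at room temperature, then finish at 60 °C for two hours.

8. Peel, mark the back, rinse three times and soak overnight in water to remove free PEG.

After washing, a water drop should spread on a good pad and bead on plain PDMS. Test several spots, and choose the shortest exposure that clearly beats your untreated control. Soak the pads in embryo medium and try a few spare embryos for a day before using valuable ones.

Bring some cured plain PDMS as a fallback. Your usual oxygen bonding treatment makes it wettable, and storing it underwater immediately keeps it so for days.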